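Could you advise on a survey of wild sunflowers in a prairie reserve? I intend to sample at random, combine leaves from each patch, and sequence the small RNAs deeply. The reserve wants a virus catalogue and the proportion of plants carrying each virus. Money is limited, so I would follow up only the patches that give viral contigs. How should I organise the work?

Following up only patches with contigs could leave infected patches recorded as clean. In grass weeds, sequencing can miss over half of RT-PCR detections, even where most plants are positive, and the chief suspect is meagre viral small RNA output from some infected plants. Sunflowers are dicots, so anticipate similar misses and check for them while the samples are still pooled.

Extract each plant separately, keep spare tissue, and pool aliquots. Compile candidate viruses from all libraries together. Then run RT-PCR for every candidate on every patch's pool, especially those without contigs. A patch with abundant reads cannot tell you what would have been detectable elsewhere.

Include a positive control and an extraction blank, and sequence the products, since host sequence can mimic the expected band. Re-extract plants behind unexpected positives.

Where both assays are negative, write that neither detected the virus. Spend your individual-testing budget on the plants in RT-PCR-positive pools, and give the reserve positives divided by plants tested, with binomial intervals.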